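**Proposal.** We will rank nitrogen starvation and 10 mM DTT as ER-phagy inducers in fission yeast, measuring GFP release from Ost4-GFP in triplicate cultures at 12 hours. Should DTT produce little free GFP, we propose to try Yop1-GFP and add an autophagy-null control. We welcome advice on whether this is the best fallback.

**Review.** Both plan and fallback assume that the reporter performs equally under two very different stresses. Where a condition handicaps the reporter, the biology takes the blame. Glucose withdrawal, for instance, dims mNeonGreen in some yeast cells, probably by making them acidic, and this resembles reduced expression.

Both of your fusions require vacuolar digestion, which DTT can inhibit. That explanation is unproven in fission yeast, but two faint bands could agree and still place DTT wrongly below starvation. The null control would not reveal it.

Please substitute a fallback independent of proteolysis. Use the fusion mutant *fsc1Δ*, untreated and under each stress for 12 hours. By electron microscopy, score autophagosomes holding a ring of membrane in more than 50 cells per condition, and base the comparison on their number per cell.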